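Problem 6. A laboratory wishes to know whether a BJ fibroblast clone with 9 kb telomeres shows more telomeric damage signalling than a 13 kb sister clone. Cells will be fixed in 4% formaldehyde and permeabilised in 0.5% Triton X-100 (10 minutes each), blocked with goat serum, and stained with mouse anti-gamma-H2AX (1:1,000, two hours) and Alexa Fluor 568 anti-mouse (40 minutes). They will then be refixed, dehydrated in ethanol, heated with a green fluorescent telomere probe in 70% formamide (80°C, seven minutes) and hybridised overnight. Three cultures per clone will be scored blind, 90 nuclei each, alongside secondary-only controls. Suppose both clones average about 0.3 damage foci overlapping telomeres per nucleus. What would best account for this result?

If this result were falsely low, the step to suspect would be the hot formamide, which could strip antibody signal while your secondary-only controls still looked perfect. However, you stain first and then refix, which anchors the antibodies, and Alexa Fluor 568 tolerates this treatment well. Finding some overlapping foci also suggests that both labels survived. An irradiated sample would confirm sensitivity, but there is little reason to expect a loss large enough to hide a real difference.

Mean length could also conceal a few critically short telomeres whose probe signals are too faint to score. That matters mainly near senescence, and is unlikely to dominate in a clone averaging 9 kb.

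The best explanation is that both clones have telomeres long enough to bind shelterin and remain capped. Damage signalling rises when some ends become critically short, typically at mean lengths of roughly 4–6 kb in fibroblasts, so it needn't increase between 13 and 9 kb. About 0.3 foci per nucleus fits a background of occasional replication-associated damage and chance overlap. You can conclude that the 9 kb clone shows no detectable increase in telomeric damage signalling.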